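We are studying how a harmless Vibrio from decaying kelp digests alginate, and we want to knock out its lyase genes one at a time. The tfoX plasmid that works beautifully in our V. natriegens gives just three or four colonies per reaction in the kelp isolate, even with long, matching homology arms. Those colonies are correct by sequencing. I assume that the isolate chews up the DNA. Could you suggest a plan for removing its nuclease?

Try a plasmid swap before that. Vibrios differ in their supply of QstR, a second regulator required for DNA uptake, so your isolate may hardly import DNA however well you preserve it. Build an inducible tfoX-qstR operon and compare it with your current plasmid and empty vector, using 300 ng of donor throughout and V. natriegens as the control. Score replicate transformant-to-viable-cell ratios logarithmically. Weak transformers can improve by two orders of magnitude, but precedent is scant. If yours does not, check quorum signaling and competence gene induction, then target Dns if both are normal.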